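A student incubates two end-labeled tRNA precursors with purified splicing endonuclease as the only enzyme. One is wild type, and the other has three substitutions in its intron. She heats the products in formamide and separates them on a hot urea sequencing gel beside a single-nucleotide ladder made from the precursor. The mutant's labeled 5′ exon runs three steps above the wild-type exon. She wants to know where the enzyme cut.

Start from what sets migration, which is length plus any shape that survives denaturation. Ligated intron circles may stay folded in urea, so substitutions can slow them without moving a cut, and their junctions must be sequenced.

Here the endonuclease was the only enzyme, so nothing was ligated. The labeled exon is short, linear and denatured, and its migration therefore tracks length. That length is the distance from the labeled end to the cut, giving:

Cut displacement = mutant fragment length − wild-type fragment length.

Read the ladder as usual. The mutant's 5′ cut lies about three nucleotides downstream.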